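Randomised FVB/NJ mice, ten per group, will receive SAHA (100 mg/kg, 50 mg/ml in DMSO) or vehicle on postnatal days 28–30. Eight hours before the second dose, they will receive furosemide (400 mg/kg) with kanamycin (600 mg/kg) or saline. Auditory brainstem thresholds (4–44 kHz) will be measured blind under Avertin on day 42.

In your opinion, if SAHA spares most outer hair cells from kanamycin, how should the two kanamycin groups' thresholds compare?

Let's go through what else each ingredient could do to the ear, starting with SAHA. It inhibits histone deacetylases throughout the body, so we might imagine it disturbing the stria, synapses or auditory nerve and raising thresholds despite surviving hair cells. To erase the benefit, it would have to cause a lasting loss of tens of decibels. We are giving three doses of a rapidly cleared, reversible inhibitor to mice whose cochleae are essentially mature, then waiting twelve days. That much damage is unlikely, and our SAHA and vehicle groups without kanamycin would reveal it.

Next comes the solvent. At 50 mg/ml, we deliver 2 ml/kg of DMSO, or roughly 30–40 microlitres per mouse. That is not inert: it can irritate, alter membrane permeability and scavenge radicals. But the vehicle group gets it too, and it would have to nearly abolish kanamycin injury or deafen the mice itself to hide the difference. Neither is likely at this systemic dose.

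Then we have the treatments that temporarily depress the response. Furosemide drops the endocochlear potential, but this recovers over hours to days, well before day 42. Avertin and the accompanying cooling can shift responses modestly, but with the mice kept warm, that effect is small and shared. FVB/NJ mice also hear well at this age, so we have room to see a loss.

We should therefore expect clearly lower thresholds with SAHA plus kanamycin than with vehicle plus kanamycin. Where vehicle mice lose most outer hair cells, the gap could be roughly 20–50 dB, probably clearest at middle and high frequencies. The SAHA group should approach the saline controls, with any remaining loss most likely towards 44 kHz, where the vulnerable basal cells are hardest to save.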